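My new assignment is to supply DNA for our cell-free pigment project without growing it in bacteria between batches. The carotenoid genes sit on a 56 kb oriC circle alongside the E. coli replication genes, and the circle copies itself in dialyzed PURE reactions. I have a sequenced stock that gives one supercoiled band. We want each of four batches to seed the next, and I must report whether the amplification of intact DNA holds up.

The key step is adding 8% (w/v) dextran 200,000 on both sides of the membrane, beginning with batch one. Pigment genes contribute nothing to replication, so a circle that lost them would outrun mine in plain mix. Such deletions probably come from breakage and religation during incubation, and crowding can keep them from appearing. Waiting until I see them would be a mistake, since dextran is not known to clear them. Moving straight to emulsions would complicate every harvest when four bulk batches may well stay intact.

I will seed at 50 pM, incubate for nine hours at 37°C, and let intermediates finish in an aliquot before measuring the supercoiled band against standards. Output divided by input gives both my amplification and my next dilution. A matching series without dextran will run through all four batches.

I expect the last crowded lane to resemble the first, but the evidence is narrow and my cargo needs its own check. I will sequence the final DNA, including oriC and the pigment genes, because gels miss point mutations and rare deletions.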